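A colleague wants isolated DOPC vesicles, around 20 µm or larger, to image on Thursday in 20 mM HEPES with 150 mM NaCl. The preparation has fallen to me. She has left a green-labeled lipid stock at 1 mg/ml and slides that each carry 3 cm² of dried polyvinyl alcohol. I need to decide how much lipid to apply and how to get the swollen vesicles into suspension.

I should deposit little lipid and harvest by gentle pipetting. At 1.3 µg/cm², each slide takes 3.9 µl, spread evenly. Once it has dried and swollen, I will ease 200 µl of buffer up and down just above the surface.

This much salt makes vesicles grow as crowded, attached domes, so tapping would shed clusters, even though it works in low salt. Sonication would leave smaller, damaged vesicles. The load is only a starting estimate, so I will inspect the transferred sample and use less if I see bunched rings.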